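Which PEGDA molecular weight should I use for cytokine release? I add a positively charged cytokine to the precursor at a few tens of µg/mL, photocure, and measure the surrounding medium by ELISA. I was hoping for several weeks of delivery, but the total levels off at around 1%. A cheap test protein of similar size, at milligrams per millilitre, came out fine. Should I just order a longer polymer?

A looser mesh is unlikely to rescue this. Your cytokine was probably damaged or tethered during polymerisation, while the test protein was abundant enough to mask a similar loss. You can check by illuminating cytokine solution with and without initiator and running both on your ELISA.

The fix is to load finished gels:

1. Photocure 10% PEGDA (4 kDa) with 5% 3-sulfopropyl acrylate potassium salt (SPAK) and 0.5% Irgacure 2959, leaving out all protein.
2. Wash for five days in PBS at 37 °C, then sterilise and rinse three times.
3. Incubate for 24 hours at 37 °C in five cast volumes of cytokine, initially 2 µg/mL.
4. Move to serum-containing medium and replace all of it whenever you sample.

Uptake is the mass offered minus that remaining in the soak and rinses, corrected with a gel-free control. Fractional release is the sum of concentration times collected volume, divided by uptake.

Anionic SPAK supplies the slow release by attracting your cationic protein. Weeks of delivery are established only for IL-4 in vitro, so pilot yours at its intended concentration.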